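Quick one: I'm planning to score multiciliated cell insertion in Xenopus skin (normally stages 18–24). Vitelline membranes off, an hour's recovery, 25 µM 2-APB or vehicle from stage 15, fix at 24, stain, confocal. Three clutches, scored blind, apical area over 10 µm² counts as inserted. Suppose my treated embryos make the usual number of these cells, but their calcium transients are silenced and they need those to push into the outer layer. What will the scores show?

If this experiment misled you despite normal vehicle controls, I would first suspect the scoring. Cells stuck beneath the surface might be overlooked, or a stained cell body might be mistaken for an exposed apex. That would have to affect most stalled cells to hide a real block, which is unlikely in confocal stacks if you measure area at the outer junctions and include deep cells in the total.

I would next suspect timing. The drug could slow development generally, leaving treated embryos too young when fixed. However, insertion spans several hours, so a large false deficit would need a lag you could see in the embryos' shape. Conversely, blocked cells have little chance to catch up, because the drug is present from before insertion starts until fixation, and you have stipulated that it silences the transients they need.

You should see a clearly lower inserted fraction with 2-APB in all three clutches. Most vehicle cells will exceed 10 µm² by stage 24, while many treated cells will remain beneath the outer layer or show only tiny apices, with total multiciliated cell numbers unchanged. Under your assumptions, that is a real insertion defect.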